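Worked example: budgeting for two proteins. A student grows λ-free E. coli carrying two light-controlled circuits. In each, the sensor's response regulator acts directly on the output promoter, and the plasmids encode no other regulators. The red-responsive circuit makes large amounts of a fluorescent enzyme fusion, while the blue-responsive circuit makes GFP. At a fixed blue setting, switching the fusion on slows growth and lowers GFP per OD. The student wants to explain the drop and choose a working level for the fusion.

Data like these arise when two outputs draw on the same ribosomes, energy and precursors. Making more of one leaves less for the other, and growth often slows too.

That reasoning needs extra care when a circuit contains a λ cI inverter. The repressor is most abundant while that circuit's output is off, and it can depress a neighbor with no designed cI target. Here, however, both sensors act directly and the cells have no source of cI. There is no hidden repressor level to tabulate and no inverter to remove, so burden is the appropriate working explanation.

Proceed in the usual way. Subtract backgrounds, divide GFP fluorescence by OD, and compare replicate cultures at the same growth phase. Calculate the fractional loss as 1 − (GFP per OD with fusion on)/(GFP per OD with fusion off). Then vary the red intensity with blue held constant, and plot GFP and growth rate against fusion level. Choose the highest fusion level at which both remain acceptable.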